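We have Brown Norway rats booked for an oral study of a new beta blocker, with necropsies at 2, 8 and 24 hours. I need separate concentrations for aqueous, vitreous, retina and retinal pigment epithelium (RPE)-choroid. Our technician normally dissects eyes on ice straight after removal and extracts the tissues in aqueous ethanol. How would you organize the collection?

Add a short fixation, because fresh retina tends to retain pigment, and even traces can carry more melanin-bound drug than the retina itself contains.

1. Immediately after euthanasia, with the eye still in place, withdraw about 10 µL of aqueous and 6 µL of vitreous. Freeze both.
2. Enucleate, trim, and immerse in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Time each eye, since less leaves it soft and more makes it brittle.
3. Blot, remove the cornea, iris-ciliary body and lens, and quarter the eyecup. Clear the vitreous, lift the retina and pick off pigment. Peel away the RPE-choroid, weigh both tissues, and section spare pieces to verify separation.

Expect little drug loss in pigmented rats, but experience covers few compounds. Beforehand, compare fixed and fresh fellow eyes from dosed animals, keeping retina, RPE-choroid and sclera together. Their concentration ratio gives overall recovery, without resolving individual layers.

Also test your solvent on drug-loaded melanin. Ethanol:water (4:1) can leave most of a strong binder behind, and adding 100 mM ammonium hydroxide may help.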